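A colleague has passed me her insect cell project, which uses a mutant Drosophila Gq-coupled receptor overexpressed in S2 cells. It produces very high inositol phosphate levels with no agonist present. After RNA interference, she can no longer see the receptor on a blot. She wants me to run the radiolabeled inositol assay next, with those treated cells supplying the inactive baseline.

I cannot assume those cells are inactive. A receptor this busy may have a large reserve even without ligand, perhaps because a few copies occupy most of the downstream machinery. For US28, one plans on keeping about half the signal after losing 90% of the protein, and amounts below blot detection can remain very active. Whether this fly receptor does the same is something I have to measure.

The most important change is to take background from S2 cells that lack the receptor. Subtracting the knockdown reading could throw away real signal.

I will vary the RNA dose, blot matched wells, and use diluted lysates and several exposures to learn what an invisible band could conceal. After dividing inositol phosphate counts by total incorporated label, I will calculate (treated − background)/(untreated − background) and plot that against the fraction of protein left.

A coupling-defective receptor should sit at background, and a lithium time course will reveal whether the strongest wells exhaust their substrate. If she needs a silent derivative of this line, we should delete the transgene.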